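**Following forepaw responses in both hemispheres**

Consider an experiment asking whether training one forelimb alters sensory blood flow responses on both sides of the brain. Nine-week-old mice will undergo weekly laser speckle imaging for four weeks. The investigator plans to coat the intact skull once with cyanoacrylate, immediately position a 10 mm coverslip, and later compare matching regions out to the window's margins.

The critical detail is that the coverslip meets a single layer of wet glue. This leaves permanent blind patches, chiefly near the margins that the investigator intends to analyze. Each patch also deprives the opposite region of its comparison. Norland Optical Adhesive 61 (NOA61) leaves fewer patches and makes more surface vessels visible.

Apply a little to the center of clean, dry bone without chemical pretreatment. Remove bubbles, lower the coverslip (0.13–0.16 mm thick), and fill from the perimeter. Inspection under magnification is essential, since any bubble left at curing is permanent. Protect the eyes and illuminate at 310–330 nm for two to five minutes, until solid, avoiding the heat of longer exposure. The window serves for four weeks, although it may cloud mildly after two.

Results are not uniform across laboratories. Compare about three full-size windows per adhesive on fresh surplus cadavers, scoring the obscured fraction blind after an hour and trusting only differences beyond the spread within each method. Adopt NOA61 as the default, and confirm clarity weekly in the first live animals.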